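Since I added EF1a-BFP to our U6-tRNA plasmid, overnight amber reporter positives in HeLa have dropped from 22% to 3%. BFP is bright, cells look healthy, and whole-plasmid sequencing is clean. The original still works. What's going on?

My best bet is that the strong EF1a cassette is suppressing U6, leaving too little suppressor tRNA. An active Pol II cassette can sharply cut Pol III output from the same plasmid while the marker stays bright. The larger plasmid also delivers fewer tRNA genes per microgram, and BFP may compete with synthetase and reporter expression.

Compare the original, the new plasmid, and the original plus separate EF1a-BFP, matching tRNA copies and total DNA with promoterless filler. Include a BFP-only control to check compensation, and read the percentage positive at 24 and 48 hours. If matching copies rescues it, it was dose. If both BFP conditions drop, use a weaker promoter such as PGK.

If only the combined plasmid fails, keep the tRNA on its own plasmid. Spiking the original with 10% BFP plasmid will mark your transfected cells. If you need one vector, test a weaker promoter on BFP, since flipping the cassette is unlikely to help.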